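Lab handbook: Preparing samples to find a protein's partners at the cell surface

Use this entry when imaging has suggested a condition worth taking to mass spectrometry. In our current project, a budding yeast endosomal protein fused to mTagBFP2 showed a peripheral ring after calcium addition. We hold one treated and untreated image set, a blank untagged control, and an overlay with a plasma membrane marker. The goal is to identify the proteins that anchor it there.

1. Build a GFP version before booking the instrument, matching promoter, linker, terminus and copy number. Many mTagBFP2 fusions appear at the plasma membrane artifactually, and this signal passes both the untagged control and the overlay.
2. Image the two versions together, with and without calcium, on at least three days. The artifact varies between experiments, so one comparison can mimic a response.
3. Record the fraction of ringed cells by day, because pooling can hide an inconsistent effect.
4. Proceed only if calcium reproducibly produces GFP rings too. Otherwise, any calcium-dependent binding partner could be mislabeled as a surface anchor. Log rings confined to mTagBFP2 as a probable tag artifact.
5. For a confirmed response, harvest treated, untreated and untagged cultures for GFP pull-downs, so that induced binding can be separated from background.
6. If the ring fails, check the internal puncta against endosomal and other organelle markers, since that signal often remains usable.

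This caution rests on qualitative observations from one laboratory. A given ring may be real, which is why we test it.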